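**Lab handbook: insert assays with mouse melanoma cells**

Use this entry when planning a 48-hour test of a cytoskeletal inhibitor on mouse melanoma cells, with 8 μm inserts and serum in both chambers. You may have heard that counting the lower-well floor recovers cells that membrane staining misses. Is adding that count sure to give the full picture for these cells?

No. It finds settled cells but omits floating ones. Human carcinoma cells drop off in long assays with serum on both sides, and weakening their anchoring raises floor counts while the underside can stay flat. Whether mouse melanoma cells do this is unsettled, so assume neither way.

1. At 48 hours, stain the inserts and keep the lower plate, because any cells that have fallen are in it.
2. Before aspirating, inspect control and treated wells for settled and floating cells. Removing the medium loses the floaters, and controls alone would miss a drug-induced loss.
3. Unless both groups are nearly empty, remove the medium, fix with 70% ethanol, and wash twice with PBS. This preserves the settled cells for counting.
4. Count eight random floor fields at 100×, since cells can settle unevenly.
5. Repeat for three independent experiments, so that one plate does not decide the result.

Use the underside alone only when both groups' wells are nearly empty. Otherwise, judge the inhibitor on floor and underside counts together.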